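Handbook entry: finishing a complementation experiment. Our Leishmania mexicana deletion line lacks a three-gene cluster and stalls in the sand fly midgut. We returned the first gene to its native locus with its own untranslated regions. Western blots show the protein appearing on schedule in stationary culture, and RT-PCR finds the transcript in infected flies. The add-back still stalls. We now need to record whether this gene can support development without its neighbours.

Most people would write "not sufficient." However, even this construct can make protein in culture and transcript in flies, yet lack detectable protein in flies.

1. Infect flies with wild type, deletion, add-back and an intact whole-locus add-back, which shows what rescuing expression looks like.
2. Immunostain gut-derived cells and compare matching morphological stages, because expression depends on stage. Deletion cells set background.
3. Conclude insufficiency only if protein is properly expressed and the whole locus rescues. Otherwise record "unresolved," since missing protein could cause the stall or result from it.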